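A hasty reader would take the right nitrogen content as proof that a diamine had crosslinked a polymer. But excess 1,3-diaminopropane lowers the softening temperature of acetoacetate polymers even when nitrogen looks correct, probably because linkers attached at one end close into rings instead of joining chains.

Bacterial extracts for making protein also suffer from excess. Too much sonication reduces their activity, although an added warm incubation and spin recover some of it, possibly by removing interfering material. Both processes have an optimum that enthusiasm can overshoot.

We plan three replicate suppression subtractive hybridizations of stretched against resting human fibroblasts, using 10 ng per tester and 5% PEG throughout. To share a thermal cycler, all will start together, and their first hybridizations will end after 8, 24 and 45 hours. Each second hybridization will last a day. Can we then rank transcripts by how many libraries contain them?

Match the parts, remembering that the mechanisms differ.

- Linker dose and sonication energy correspond to first-hybridization time.
- Crosslinks and active extract correspond to amplifiable hybrids bearing both adapters.
- Wasted attachment sites correspond to tester strands that pair early and are unavailable in the second step.

The timetable thus gives each replicate a different treatment. The two that exceed roughly 18 hours may produce no library, making real induction look irreproducible.

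As with the extract, a later adjustment matters, but here it makes the forceful setting the better one. Long first hybridizations help only when the second is pushed harder. Give every replicate about 45 hours, combine its samples without denaturing, raise PEG to 15%, and continue for 24 hours. Verify amplification and marker enrichment in each before ranking anything.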